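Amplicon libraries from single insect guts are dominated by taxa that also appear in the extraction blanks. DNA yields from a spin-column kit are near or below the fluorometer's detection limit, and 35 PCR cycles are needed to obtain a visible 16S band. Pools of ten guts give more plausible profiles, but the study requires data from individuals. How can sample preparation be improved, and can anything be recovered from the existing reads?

There is too little bacterial template, so reagent DNA is outcompeting it. The best fix is to lose less DNA during extraction while lowering the background. Some existing samples may be usable, but those indistinguishable from blanks cannot be rescued.

I'd replace the columns with a small-volume extraction. Bead-beat each gut in 50 to 100 µl of lysis buffer with 0.1 mm beads, digest with proteinase K at 56 °C for an hour, clean up with magnetic beads, and elute in 15 to 20 µl. If you must use columns, choose a low-elution format, add carrier RNA and pass the eluate through twice. Use fresh reagent aliquots, a polymerase sold as low in bacterial DNA, and a workspace away from PCR products. Clean tools with bleach followed by DNA-free water, because ethanol doesn't remove DNA.

Test this on about ten guts alongside dissection blanks, extraction blanks and a diluted mock community. Measure 16S copies by qPCR, since total DNA is mostly host, and aim for at least ten times the blank level. A known spike of cells helps identify the problem: poor recovery means extraction loss, while better amplification after dilution means inhibition. Good recovery with little other signal means the guts simply hold few bacteria, as is true of many insects. In that case, report individual loads by qPCR or culture, and use pools for composition. Using 35 cycles is acceptable if samples separate clearly from blanks.

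For the existing reads, infer sequence variants, remove mitochondrial and chloroplast sequences, and run decontam's prevalence method against the blanks, comparing thresholds of 0.1 and 0.5. Its frequency method needs reliable DNA concentrations, which you lack. Don't delete everything found in blanks, because real gut taxa can leak into them from neighbouring wells. Use the pools as a cross-check, and run qPCR on leftover extracts to decide which individuals to keep. Report the exclusions, since they favour heavily colonised insects, and limit conclusions to abundant taxa.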